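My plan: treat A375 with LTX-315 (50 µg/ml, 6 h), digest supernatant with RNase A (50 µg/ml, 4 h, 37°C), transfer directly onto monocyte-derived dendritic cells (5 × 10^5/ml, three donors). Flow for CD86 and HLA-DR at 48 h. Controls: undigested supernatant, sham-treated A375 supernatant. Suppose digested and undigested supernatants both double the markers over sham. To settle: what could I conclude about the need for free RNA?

Let's put the amounts side by side. We have about 3.6 µM RNase A against roughly 10–20 µg/ml RNA if a million cells per ml lyse. Released ribonuclease inhibitor should be only nanomolar, so four hours is ample for exposed single-stranded RNA. Duplex, vesicle-enclosed or peptide-bound RNA may survive.

Could the transferred enzyme preparation raise the markers itself and conceal a loss? It would have to replace almost exactly the lost stimulation, for both markers across three donors. Clean RNase A is a poor maturation stimulus, and although endotoxin contamination is possible, that coincidence is unlikely. Adding RNase to sham supernatant would check it cheaply.

We also transfer up to roughly 35 µM LTX-315, before binding, degradation and dilution, and the sham has none. That could affect dendritic cells directly, so we need a peptide-only control before crediting tumor-derived material. It is present in both treated arms, however, and leaves our narrower comparison intact.

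We can conclude that free, RNase A-accessible RNA is not required for this supernatant to double CD86 and HLA-DR. That leaves open whether protected RNA contributes, whether free RNA is active but redundant, and which component actually drives the response.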